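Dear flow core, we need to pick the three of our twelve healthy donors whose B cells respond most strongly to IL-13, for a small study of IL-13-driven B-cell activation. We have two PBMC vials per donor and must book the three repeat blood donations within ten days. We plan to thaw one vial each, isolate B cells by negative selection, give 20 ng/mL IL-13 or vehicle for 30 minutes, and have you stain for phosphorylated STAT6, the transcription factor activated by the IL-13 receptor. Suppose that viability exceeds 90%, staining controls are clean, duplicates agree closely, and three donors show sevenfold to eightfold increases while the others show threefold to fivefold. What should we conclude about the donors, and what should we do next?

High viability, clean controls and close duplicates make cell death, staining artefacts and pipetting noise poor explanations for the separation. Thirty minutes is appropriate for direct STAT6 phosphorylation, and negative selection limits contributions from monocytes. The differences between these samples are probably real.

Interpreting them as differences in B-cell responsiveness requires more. The study concerns activation, which develops over a day or more, whereas this stain captures one of the first steps after receptor binding. Would the order of donors survive the steps between? STAT6 is needed for much of the response, so absent phosphorylation would be informative. Here, however, every donor signals, and a fourfold rise may already be enough to drive the target genes. Output also depends on how long signalling lasts, on feedback inhibitors and on the accessibility of those genes, any of which can differ between people. An eightfold donor could therefore activate weakly, and repeating the stain would spend the last vials without revealing it.

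The supported conclusion is that three samples have the largest early STAT6 response. Misranking for activation is a real, though unproven, risk, so no donors should be booked yet.

A direct test fits well within ten days. The second vial from all twelve should be thawed this week, and the isolated B cells cultured with 20 ng/mL IL-13 or vehicle for about 24 hours, then stained for viability, CD19 and CD23, a standard IL-13-induced marker. Because culture itself can change CD23, each donor's baseline should be the vehicle culture harvested alongside. The donations should go to the three with the largest increase in the percentage of live B cells expressing CD23.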